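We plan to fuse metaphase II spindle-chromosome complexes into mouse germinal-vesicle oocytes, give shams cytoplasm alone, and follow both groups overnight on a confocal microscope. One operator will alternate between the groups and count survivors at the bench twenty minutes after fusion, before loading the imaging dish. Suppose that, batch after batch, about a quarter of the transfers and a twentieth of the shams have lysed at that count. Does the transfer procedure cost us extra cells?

Start from what can contribute to each count. A cell scored at the end of a movie has been through handling, fusion and imaging, and any of these may affect its fate. That matters for division in this system: most germinal-vesicle oocytes given a metaphase II complex fail to enter anaphase during confocal time-lapse imaging, yet the block is absent without filming. A claim about arrest therefore needs unfilmed transfers and shams.

Now write down what contributes to the lysis count. Let b be the fraction lost through the handling and fusion that both groups share, and let d be the additional loss from transferring the complex. Shams lose b, and transfers lose b + d. Neither expression has a term for filming, because the count is complete before the dish reaches the confocal. A later exposure cannot cause an earlier death.

Ordinary subtraction is therefore valid. With the supposed values, d = 0.25 − 0.05 = 0.20, or about one extra loss for every five oocytes. Attribute that excess to the transfer procedure, and work on the microsurgery.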